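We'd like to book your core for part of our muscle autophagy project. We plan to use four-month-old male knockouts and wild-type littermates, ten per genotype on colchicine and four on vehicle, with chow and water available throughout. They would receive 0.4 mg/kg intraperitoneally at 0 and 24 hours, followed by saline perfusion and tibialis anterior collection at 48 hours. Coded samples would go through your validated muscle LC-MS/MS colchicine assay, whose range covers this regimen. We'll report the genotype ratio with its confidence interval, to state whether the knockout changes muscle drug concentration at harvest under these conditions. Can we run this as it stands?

The colchicine first has to get from the peritoneum into the blood. An occasional injection lands in gut or fat, but that should add scatter without favouring a genotype, and the confidence interval will show it. The knockout might also alter body composition, hepatic clearance or efflux from muscle. Any of those would produce a real difference in muscle concentration, which is what the study asks about, and no mechanism is being claimed.

Collection comes 24 hours after the second dose, when I expect much of the remaining muscle drug to be bound to tubulin. Could perfusion wash it out? Colchicine dissociates slowly from tubulin, so a brief saline flush should remove little of that pool while clearing blood that would otherwise contaminate the measurement. One time point cannot establish cumulative exposure or equal autophagy blockade, but the conclusion is explicitly confined to concentration at harvest. Free access to food and water also avoids imposing a fast that the genotypes might tolerate differently.

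At extraction, I would worry about incomplete recovery, ion suppression or values below the quantification limit. An assay validated in muscle over the relevant range makes those risks small, the vehicle animals can reveal an interfering peak in either genotype, and coding protects against biased handling. Ten treated mice per genotype may not resolve a subtle difference, but the interval will state how large a change remains compatible with the data.

I am fairly confident that this design measures what it sets out to report. Yes, run it as it stands.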